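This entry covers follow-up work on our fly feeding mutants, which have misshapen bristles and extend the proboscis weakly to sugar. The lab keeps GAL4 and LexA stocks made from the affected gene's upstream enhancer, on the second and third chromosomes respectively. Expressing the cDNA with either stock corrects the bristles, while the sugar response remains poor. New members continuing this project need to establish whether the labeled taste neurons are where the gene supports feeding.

1. Assay sugar responses in otherwise normal flies carrying each driver alone, at rescue dosage, beside matched driverless flies. The enhancer fragment itself might impair feeding while sparing bristles, and only testing will tell.

2. If both stocks respond poorly, suspect their common fragment, because swapping activator and chromosome never removed it.

3. In that case, redo the rescue using only an unrelated driver that reaches those neurons and is harmless alone. This can uncover a masked rescue.

4. Look for additional cells only afterward, because interference can mimic incomplete coverage.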